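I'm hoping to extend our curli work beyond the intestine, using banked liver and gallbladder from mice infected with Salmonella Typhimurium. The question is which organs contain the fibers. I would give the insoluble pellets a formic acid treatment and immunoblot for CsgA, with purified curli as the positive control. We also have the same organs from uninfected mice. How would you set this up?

I would test the extraction before surveying the organs. In colon from such mice, anti-curli signal remains in the gel well after one acid treatment, while purified curli gives monomer and dimer. Your positive control could therefore work while a curli-containing organ looks negative. Three rounds are a workable extraction for colon and cecum, but for liver and gallbladder they are something to try, as the behavior isn't established there.

Choose the tissue you most expect to contain curli, grind it under liquid nitrogen, and weigh out two 50 mg aliquots. Boil each for 10 minutes in 500 µL of 1× SDS sample buffer, collect the pellets at 25,000 × g for 5 minutes, and wash twice with water. Give one pellet a single round and the other three. A round means 500 µL of 90% formic acid added in a hood, an hour at −80°C, and 24 hours in an acid-compatible lyophilizer.

Run both unboiled on one gel with matching uninfected extracts, and transfer with the wells intact. Wherever bands are missing, write "CsgA not detected." If the three-round aliquot has stronger subunit bands, a single round under-detects, and you should survey the organs with three.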